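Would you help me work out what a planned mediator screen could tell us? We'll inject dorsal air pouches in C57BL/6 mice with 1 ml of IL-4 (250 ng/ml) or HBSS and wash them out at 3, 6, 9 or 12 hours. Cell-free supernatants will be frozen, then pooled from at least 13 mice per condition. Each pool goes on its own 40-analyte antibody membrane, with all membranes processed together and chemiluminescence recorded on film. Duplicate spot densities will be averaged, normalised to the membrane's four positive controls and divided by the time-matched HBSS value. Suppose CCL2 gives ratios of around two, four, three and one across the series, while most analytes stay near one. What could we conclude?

I'll start with whether pouch washings suit these membranes. Such arrays are built for fluids like culture medium and diluted serum, and they rely on soluble analytes in a matrix that neither blocks capture nor creates heavy background. Cell-free lavage is a dilute, near-physiological protein solution, and CCL2 is secreted, so it fits well. Unequal wash volumes or plasma leakage could shift the signals, but a general effect large enough to produce a fourfold ratio should move many detectable analytes together. With most staying near one, that is an unlikely explanation.

Next I wonder about the film. It responds poorly to faint light and saturates with strong light, and the positive controls correct membrane-wide detection differences without straightening that curve. A density ratio of four could therefore represent a somewhat smaller or larger concentration change, particularly if the HBSS spot is barely above background. Still, more protein should give a darker spot. With membranes processed together and exposed equally, nonlinearity is unlikely to invent a selective rise across three consecutive time points. I'd use an exposure where CCL2 and the positive controls are unsaturated, and avoid making much of four versus three.

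Pooling also hides how individual mice respond. For one mouse among 13 to raise the pool fourfold, though, it would need roughly 40 times the baseline concentration, and other outliers would have to appear in the neighbouring IL-4 pools. A shared response is much likelier.

I'd conclude that IL-4 produces a transient, relatively selective rise in pouch-fluid CCL2, evident by three hours, strongest around six to nine, and back near control by twelve. That is a sound semiquantitative screening result, and an ELISA on aliquots saved from individual mice would establish its size and spread. It makes CCL2 a good candidate mediator, while showing that it drives cell recruitment would require blocking it.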